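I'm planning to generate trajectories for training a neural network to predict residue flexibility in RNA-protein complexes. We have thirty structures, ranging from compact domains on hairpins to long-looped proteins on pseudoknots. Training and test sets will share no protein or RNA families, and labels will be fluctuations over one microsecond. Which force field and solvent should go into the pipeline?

Best answer: Leakage between related structures is the standard objection, but your split by family deals with it.

What remains is that every label inherits one model's balance between internal contacts and hydration. An error there may loosen fragile structures consistently, so that more data only reinforces it. Your long loops and pseudoknots would receive inflated values, and the network could score well by learning where the simulation breaks.

Avoid making polarizable O3P with ff19SB/OL3 your default. It can disorder proteins in these complexes within hundreds of nanoseconds, from the loops and termini onward, probably because that balance is off. Choose fixed charges, but test those too. OPC can look sound at 500 ns and later disrupt intricate RNA folds. It can also damage an interface, though evidence for that is limited.

Pilot your most vulnerable complexes in both ff14SB/OL3 with SPC/E and ff19SB/OL3 with OPC, using matching ions and restrained structural metals. Run about four 500 ns replicas, then extend to the full microsecond before choosing. Have the pipeline record interface and RNA tertiary contacts throughout every run, and inspect any lasting loss before those fluctuations become labels.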